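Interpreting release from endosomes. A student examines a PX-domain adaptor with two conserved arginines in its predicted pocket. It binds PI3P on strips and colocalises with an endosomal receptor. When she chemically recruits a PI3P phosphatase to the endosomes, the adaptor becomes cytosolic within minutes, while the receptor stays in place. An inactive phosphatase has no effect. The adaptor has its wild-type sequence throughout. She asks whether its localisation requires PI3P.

Report that localisation requires PI3P, and quantify the fall in endosomal intensity against the inactive-phosphatase control. Dispersal is ambiguous when it follows mutation of a supposed lipid pocket, because the altered residues may also support protein association. TKS5 R42A/R93A, which loses both phosphoinositide binding and MT1-MMP association, is an example. Such cases call for single mutants tested against partners.

Here no residue was changed. The lipid itself was removed and the domain's binding surfaces remain intact, so the straightforward reading stands without further mutagenesis.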